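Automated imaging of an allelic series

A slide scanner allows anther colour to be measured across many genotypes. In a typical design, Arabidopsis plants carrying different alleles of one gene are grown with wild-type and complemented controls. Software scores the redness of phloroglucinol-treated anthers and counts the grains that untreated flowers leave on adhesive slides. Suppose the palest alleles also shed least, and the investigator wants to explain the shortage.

Most investigators would plot shedding against redness and infer impaired dehiscence. Yet a gene can affect both independently, so neither correlation nor complementation makes that explanation likely. Redness chiefly measures coniferaldehyde residues. It can nearly vanish from anthers that retain lignin autofluorescence and open normally, but whose pollen aborts.

For each genotype, section stages 11 to 13 and apply Alexander stain to intact anthers. Diagnose failed dehiscence only where absent or delayed opening traps pollen. Where timely opening exposes collapsed grains, diagnose abortion and treat colour as a separate trait.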